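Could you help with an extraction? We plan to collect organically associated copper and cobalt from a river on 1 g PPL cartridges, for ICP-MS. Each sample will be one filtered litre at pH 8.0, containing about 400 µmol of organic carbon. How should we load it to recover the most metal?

Overloading is the usual fear, but your 0.4 mmol of carbon is well within the limit of about 1 mmol per gram. Think instead about keeping only what one step collects. Whatever resists collection is abandoned, and it may be most of the target. People digesting monkey placenta meet this when they stop early and leave the best cells in the tissue.

Your abandoned portion is the effluent. Most ligands are charged at pH 8 and run through with their metals, so untreated water will yield little. Acid does split some complexes, but in river water it improves carbon retention about fourfold, giving roughly twice the copper and four times the cobalt. The copper advantage vanishes by mid-estuary.

Bring your filtrate to a measured pH of 2 with trace-metal-grade HCl. Condition with methanol and then 0.01 M HCl, load slowly, rinse with two cartridge volumes of that acid, dry under nitrogen, and elute with at least 5 mL of methanol.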